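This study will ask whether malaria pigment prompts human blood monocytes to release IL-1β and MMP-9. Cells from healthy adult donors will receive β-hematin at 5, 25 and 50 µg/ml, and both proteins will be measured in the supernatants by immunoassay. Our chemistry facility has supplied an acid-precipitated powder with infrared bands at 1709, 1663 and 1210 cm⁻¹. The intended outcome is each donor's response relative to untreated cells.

Verify crystal size before dosing, and include natural pigment at equal heme doses for every donor. The infrared bands establish identity but appear at any size.

A batch will qualify if scanning electron microscopy shows uniform 0.8–1.0 µm crystals and its Cu Kα (031) and (131) peaks are about 0.3° wide at half maximum, allowing for instrument broadening. Otherwise, the facility will remake it with stirred, dropwise acidification over 20 minutes and 18 unstirred hours at 70°C. Aggregated nanocrystals are more potent by mass in a mouse macrophage line, raising IFNγ-induced nitric oxide around threefold against twofold for parasite-sized crystals. Those figures will not be used to correct human data.

The primary contrast will be the within-donor ratio of the natural pigment response to the synthetic response, tested two-sided. Lipid-bearing natural pigment can induce both proteins when synthetic material does not. Support for this is limited, with crystal size unmeasured, and synthetic hemozoin can also induce cytokines. A negative synthetic result alone will therefore not be read as showing that malaria pigment is inactive.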